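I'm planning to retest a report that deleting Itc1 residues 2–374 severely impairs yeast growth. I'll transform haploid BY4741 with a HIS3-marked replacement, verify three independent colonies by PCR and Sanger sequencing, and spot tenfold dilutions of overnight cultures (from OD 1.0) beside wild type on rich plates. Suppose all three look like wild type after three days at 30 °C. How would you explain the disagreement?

Let's first ask whether we could have selected away the defect. A very sick haploid can be overtaken by a suppressor, which sequencing ITC1 could miss. But we would need essentially complete rescue three separate times. At rough suppressor frequencies of one in a hundred thousand cells or fewer, pre-existing mutants should scarcely appear among our integrants. Later suppressors would usually betray themselves through slow initial colonies or mixed colony sizes. With ordinary transformation yields and uniform growth, that explanation is unlikely.

Could three days of growth hide the difference? Dense spots can catch up, but a severe defect would still leave small colonies at the highest dilutions. We could miss only a mild one.

So we would conclude that deleting residues 2–374 does not severely impair BY4741 under these conditions. The likeliest explanation is a difference in the original strain or construct, such as an unrecognised second mutation or a background dependence. We should compare mating types, since Isw2–Itc1 represses a-specific genes in alpha cells and BY4741 is MATa, along with construct design and growth conditions. To identify the cause, we would request the original strain and see whether restoring full-length ITC1 rescues it, or whether its slow growth segregates with the deletion in a cross.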